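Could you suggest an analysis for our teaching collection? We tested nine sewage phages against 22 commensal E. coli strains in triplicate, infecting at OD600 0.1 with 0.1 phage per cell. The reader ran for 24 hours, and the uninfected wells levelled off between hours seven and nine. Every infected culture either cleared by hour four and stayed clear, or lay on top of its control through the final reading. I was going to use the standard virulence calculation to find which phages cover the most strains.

Integrate each curve from infection until that strain's uninfected control enters stationary phase, just as you intended.

That endpoint causes trouble when a phage lyses its host only after the control has levelled off, as certain jumbo phages do. The killing then goes uncounted, and a host range screen needs a fixed 0–24 hour integral. Your full day of readings shows no such behaviour. Every culture that responded had cleared at least three hours before the earliest plateau, and the rest never departed from their controls. A longer integral would identify the same susceptible strains.

1. Mark the onset of stationary phase in each strain's controls, and use that time for all wells containing that strain.
2. Subtract the medium blank and find the area under each curve up to that time with the trapezoid rule.
3. Average the replicates and calculate v = 1 − (infected area/control area). Since you used one dose, this is the local virulence at 0.1 phage per cell.
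4. Count a strain as susceptible when v exceeds 0.2. This is a working threshold, so make sure your uninfected replicates differ by comfortably less than 20% in area.
5. Rank the nine phages by how many of the 22 strains they suppress. Keep the individual scores alongside, since they reflect how quickly and strongly each phage acted.
6. Confirm the positives by plating serial dilutions. Use purified phage if possible, because crude lysates can carry other antibacterial substances.

Describe the result as host range in liquid culture under these conditions. Broth assays can miss some phages, including those with turbid plaques, so the range on agar may differ. Your existing curves are all you need for the ranking.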